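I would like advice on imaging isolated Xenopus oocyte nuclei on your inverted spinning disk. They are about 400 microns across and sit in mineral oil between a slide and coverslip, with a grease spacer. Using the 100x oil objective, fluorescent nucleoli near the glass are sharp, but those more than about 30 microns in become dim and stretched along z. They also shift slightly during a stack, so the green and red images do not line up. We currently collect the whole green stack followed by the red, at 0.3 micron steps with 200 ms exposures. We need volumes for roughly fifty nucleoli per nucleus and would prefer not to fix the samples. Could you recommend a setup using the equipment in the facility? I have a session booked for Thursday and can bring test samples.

I would use a 60x water immersion objective, or silicone if one is available, and acquire both colors at each plane. The dimming and stretching are most likely spherical aberration from focusing an oil objective into watery nucleoplasm, while the offset comes from movement between stacks.

For Thursday:

1. Bring fresh nuclei on number 1.5 coverslips, with a spacer that holds them gently. Adjust the correction collar at your working depth.
2. Secure the slide and allow ten minutes for settling. Keep preparations brief, since damaged nuclei let nucleoli sink and fuse.
3. Start with 0.5 micron steps and 50 to 100 ms exposures, using piezo z and laser switching through a multiband filter if fitted.
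4. Take short stacks over several fields within about 50 microns of the glass. With hundreds of nucleoli per nucleus, fifty should be achievable. Keep the depth range consistent, because large nucleoli may settle preferentially.
5. Image multicolor beads. Any offset that persists with these is optical and can be corrected afterward.

If only oil objectives are available, tile the first 20 microns. Oil also exaggerates axial distances, so for round nucleoli, calculate volume from the equatorial diameter. Please avoid actin-disrupting drugs to bring them closer, as the resulting fusion changes their volumes.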